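Transfer-deficient mutants of ATG2A are meant to test whether cells need this protein to move lipids between membranes. Some also tether those membranes poorly, so their failure to replace the normal protein cannot be pinned on transfer alone.

Deleting Legionella's adaptor IcmS tests which proteins need it for export. In stationary phase, the mutant also degrades the secretion component DotL, depressing even adaptor-independent export. Both experiments charge two defects to one function.

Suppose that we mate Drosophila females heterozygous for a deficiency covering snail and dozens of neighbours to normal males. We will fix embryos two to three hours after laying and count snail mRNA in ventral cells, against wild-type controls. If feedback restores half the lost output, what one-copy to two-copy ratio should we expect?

Again, one alteration brings a second change that the readout cannot separate.

| Tool | Intended change | Accompanying change |
|---|---|---|
| ATG2A mutant | Less transfer | Weaker tethering |
| IcmS deletion | No adaptor | DotL loss |
| Maternal deficiency | One snail copy | Probably an altered egg |

Arithmetic predicts 0.75. It is a particular fact about snail, however, that deficiency mothers can raise its zygotic expression, so the ratio may approach 1 and mimic full compensation.

Set up the cross both ways. Estimate compensation from deficiency fathers mated to mothers of the controls' maternal genotype, where the ratio R should be near 0.75. Calculate recovery as 2R − 1, and report any gap between directions as a parental effect.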